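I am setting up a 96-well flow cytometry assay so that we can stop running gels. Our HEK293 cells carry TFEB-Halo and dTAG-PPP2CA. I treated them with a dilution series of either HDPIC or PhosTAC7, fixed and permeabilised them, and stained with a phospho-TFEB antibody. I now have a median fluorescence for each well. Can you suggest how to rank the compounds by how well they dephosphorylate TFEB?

Phospho-antibody fluorescence reflects the amount of target multiplied by the fraction phosphorylated, so a fall in either dims the cell. Both your compounds are chloroalkane bridges that can deplete TFEB-Halo dose-dependently without detectably dephosphorylating it. Ranking your present medians could simply rank protein loss.

1. Add a total-target stain in a second colour, using an antibody unaffected by phosphorylation or compound binding. Avoid fluorescent Halo ligands, which compete with your compounds for the tag.

2. Prepare target-expressing lines with active dTAG-PPP2CA, its inactive H118Q version, or dTAG alone. The mutant may express weakly, so titrate transduction until levels match.

3. Run both dilution series in every line. After compensation and background subtraction, calculate abundance as total signal relative to vehicle, and phosphorylation as phospho-signal divided by total signal.

4. Rank a compound only if it lowers that ratio and needs active enzyme to do so. Dimming of total signal in all three lines indicates depletion. Check selected doses on one blot beside a lambda phosphatase reference, which runs roughly 20 apparent kDa lower.

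5. If you see only depletion, rebuild the assay with bromoTAG and dTAG. The same phosphatase can dephosphorylate overexpressed TFEB within about half an hour through the non-covalent bridge BDPIC. Begin with 100 nM for two hours and repeat the controls.

6. Verify the bridge by co-immunoprecipitation and by competing with a 10- to 100-fold excess of a non-degrading ligand for either tag. After BDPIC washout, mobility should recover in about one to four hours.

7. Retest at endogenous expression, where the effect may shrink. Measure function separately, because TFEB can enter the nucleus with little change in target genes.

Other Halo fusions may respond properly, so repeat this validation whenever you put a new target on the plate.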